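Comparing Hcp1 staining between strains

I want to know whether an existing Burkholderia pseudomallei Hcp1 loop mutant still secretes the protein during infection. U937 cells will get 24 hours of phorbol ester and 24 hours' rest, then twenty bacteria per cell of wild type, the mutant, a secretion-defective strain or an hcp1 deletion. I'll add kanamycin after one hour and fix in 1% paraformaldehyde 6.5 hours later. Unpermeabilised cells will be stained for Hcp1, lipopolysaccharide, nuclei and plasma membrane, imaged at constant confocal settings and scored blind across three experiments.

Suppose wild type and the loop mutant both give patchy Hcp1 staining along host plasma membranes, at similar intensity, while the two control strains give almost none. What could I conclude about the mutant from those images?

Your stain reports antibody-accessible Hcp1, so the question is what besides secretion could put that signal on the membrane. U937 cells have Fc receptors, and antibodies can cross-react with bacterial material, but either effect should also appear with the hcp1 deletion. Its near absence of staining argues against both.

Hcp1 could also leak from lysed bacteria and bind host membranes, or fixation could expose some intracellular protein. Your secretion-defective strain tests this, assuming it is a type VI apparatus mutant that still makes Hcp1. Such mutants still reach the cytosol, and this one experiences the same kanamycin and fixation. For leakage to explain your result, the loop mutant would have to lyse far more than that control, which a loop change gives little reason to expect. If it could not secrete Hcp1, it should look nearly blank too. The lipopolysaccharide channel also helps distinguish membrane patches from attached bacteria.

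You could reasonably conclude that the loop mutant still secretes Hcp1 during infection, and that the protein reaches host plasma membranes much as the wild-type protein does. Similar intensity argues against a gross defect, although it does not establish identical secretion rates or preserved downstream functions such as cell fusion.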